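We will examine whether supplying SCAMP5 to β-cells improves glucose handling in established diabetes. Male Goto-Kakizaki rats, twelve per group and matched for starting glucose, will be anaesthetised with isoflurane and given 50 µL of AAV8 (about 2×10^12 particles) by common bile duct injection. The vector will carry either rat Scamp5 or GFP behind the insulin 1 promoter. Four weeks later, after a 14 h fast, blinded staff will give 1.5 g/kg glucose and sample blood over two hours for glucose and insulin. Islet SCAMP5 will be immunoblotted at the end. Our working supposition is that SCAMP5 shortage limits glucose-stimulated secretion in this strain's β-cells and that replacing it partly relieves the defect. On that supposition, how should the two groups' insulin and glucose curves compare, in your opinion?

AAV8 delivered through the duct can reach pancreatic islets, and the insulin 1 promoter largely confines expression to β-cells. Four weeks allows expression to build and the animals to recover from surgery. Goto-Kakizaki rats have a weak insulin response to glucose, particularly in its first phase, so there is room to detect an improvement.

The vector will reach only some β-cells, which raises the question of whether the rescue could be diluted. Coverage would have to be very poor to erase a real benefit, however, because each corrected cell adds its own secretion to the total. Partial coverage should reduce the size of the difference without changing its direction, and the terminal immunoblot will show whether islet SCAMP5 rose. Anaesthesia, duct injection and capsid exposure are shared with the GFP group.

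On the stated supposition, I expect the Scamp5 rats to show a larger insulin rise, clearest in roughly the first 15 to 30 minutes. Their glucose should peak somewhat lower and fall sooner, giving a smaller area under the curve, with the best separation at roughly 30 to 120 minutes. Fasting values may differ little, since the defect being corrected concerns stimulated secretion. Late insulin values may converge as glucose falls in the treated group.

The improvement should be partial, with the rats remaining glucose intolerant, because their reduced β-cell mass and other secretory defects persist. The design is a sound test of that prediction.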